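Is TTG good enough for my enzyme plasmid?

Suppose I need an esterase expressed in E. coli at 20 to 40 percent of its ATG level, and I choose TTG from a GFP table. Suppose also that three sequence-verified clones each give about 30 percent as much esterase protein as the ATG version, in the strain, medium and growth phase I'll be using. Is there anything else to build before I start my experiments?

No, you would be ready to start. Trouble comes from treating a reporter's number as your own gene's number. Relative start strengths differ among GFP, RFP and lacZ plasmids in E. coli, and a codon that does nothing in one can outdo GTG in another.

Your 30 percent, however, would come from the esterase itself, in verified clones under working conditions. That is exactly the confirmation a table-based choice needs, and it falls inside your window. Skip any library, freeze those clones and go ahead with TTG.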